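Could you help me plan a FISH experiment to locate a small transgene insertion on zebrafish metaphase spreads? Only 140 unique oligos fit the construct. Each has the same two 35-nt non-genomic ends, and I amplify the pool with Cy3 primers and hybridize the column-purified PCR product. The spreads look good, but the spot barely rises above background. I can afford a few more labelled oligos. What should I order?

Most people would try two labelled secondary oligos, one per flank. However, both PCR strands hybridize, exposing four different flanks, so half would stay empty.

Order four secondaries with Cy3 at both ends: both flank sequences, minus the 2 nt beside the targeting segment, and their reverse complements. Denature them with the probe and hybridize together overnight. They can pair in solution, yet four still paint more brightly than two, allowing up to five dyes per strand instead of three. Evidence is limited to cucumber, so compare two and four at identical exposure.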